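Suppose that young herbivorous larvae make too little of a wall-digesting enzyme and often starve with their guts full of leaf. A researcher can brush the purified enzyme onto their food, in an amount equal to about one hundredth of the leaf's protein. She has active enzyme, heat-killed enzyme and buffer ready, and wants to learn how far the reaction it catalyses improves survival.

1. Where should she expect survival on heat-killed enzyme to fall? It should lie between buffer and active enzyme, because surface protein is accessible while leaf protein is largely locked away.

2. How can she separate nourishment from catalysis? She should add an equal mass of unrelated protein as a fourth treatment. Comparing it with buffer estimates nourishment, while active versus heat-killed enzyme estimates catalysis.

3. What gap should determine group size? She should assume half the full rescue, needing roughly four times as many larvae per group. Evidence is sparse, so a pilot should check this.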